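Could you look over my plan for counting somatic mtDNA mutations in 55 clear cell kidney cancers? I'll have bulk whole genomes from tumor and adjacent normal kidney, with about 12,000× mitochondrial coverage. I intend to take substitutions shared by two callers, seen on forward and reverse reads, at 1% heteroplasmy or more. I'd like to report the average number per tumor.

Base that average on calls above 5% in the tumor and under 1% in normal kidney. Your filters can pass an excess of T>G changes at a 1% cutoff, even at that coverage, and these may not be real mutations.

To see whether you can go lower, compare the 1–5% calls with the rest by substitution type and strand, treating the control region separately. If they agree, lower the cutoff and verify key calls in a fresh library. With extra T>G or weakened strand bias, stay put and report "mutations per tumor above 5% heteroplasmy."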